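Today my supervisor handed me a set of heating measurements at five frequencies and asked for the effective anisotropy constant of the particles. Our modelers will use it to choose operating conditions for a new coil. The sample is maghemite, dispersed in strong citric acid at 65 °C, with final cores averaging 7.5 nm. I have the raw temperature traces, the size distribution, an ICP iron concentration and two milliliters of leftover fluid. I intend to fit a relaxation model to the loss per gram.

I should measure the magnetic oxide concentration of the leftover fluid and normalize the losses to that before fitting anything. The model describes heat per amount of magnetic core. ICP also includes the complexes and very small fragments made by warm citric acid, which contribute next to no heat. If they hold half the iron, as they easily might, every input will be twofold low, and the fit will distort the anisotropy to compensate.

First I'll seal a measured aliquot, freeze it at 250 K and collect moment versus field out to 5 T. I'll take off the water and holder contributions, fit the straight part at high field and follow it back to zero. I want that intercept, m₀, because the last point on the curve still contains paramagnetic signal.

Next I need σ for bare cores. At 7.5 nm, about 50 A·m²/kg is sensible. The bulk figure would undercount the mass, and any value from our coated powder would need correcting for citrate. Then c = m₀/(σ × aliquot volume), which comes out in kg/m³, or mg/mL, if I stay in SI.

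For each frequency, I'll multiply the sample's heat capacity by dT/dt, correct for blank heating and cooling, and divide by the grams of oxide in the heated volume. Those numbers go into the model.

How will I know that c is believable? I'll calculate F = 0.70c/(ICP iron concentration) and do likewise for a citrate-free dispersion of the parent particles. That one ought to be near unity, or else σ or a calibration needs attention. If my sample's F is low, I also expect a rising high-field line and an upturn at the cold end of a field-cooled curve. I won't know how much is dissolved and how much is fragments, but this fit doesn't require that.

The losses scale with my assumed σ, so I'll refit across its plausible range. The modelers will get the resulting anisotropy interval with σ, F, amplitudes and frequencies, plus a note that another batch needs its own measurement.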